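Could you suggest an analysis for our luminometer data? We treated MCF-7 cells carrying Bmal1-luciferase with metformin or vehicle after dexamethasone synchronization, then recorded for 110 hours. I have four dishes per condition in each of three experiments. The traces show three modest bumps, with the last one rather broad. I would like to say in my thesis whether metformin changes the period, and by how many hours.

Measure the period five ways before naming a direction. A broadening bump can rise early and fall late, so the same dishes may show significant shortening by one marker and significant lengthening by another. Replication cannot remove a distortion that the dishes share.

1. Despike, discard the first 12 hours, subtract a centered 24-hour moving average, and smooth over three hours. Analyze hours 24 to 96.
2. Report how many dishes per group are rhythmic, testing exponentially detrended raw traces against a 1/frequency² spectral background.
3. Fit A·exp(−kt)·cos(2πt/τ + φ) for τ. Also take the mean spacing of peaks, of troughs, of upward mean-crossings and of downward mean-crossings.
4. Test each estimator separately, using 10,000 label shuffles within experiments and Bonferroni correction.

Put all five differences in your thesis. Matching signs justify a direction and a range of hours, while a lone effect is tentative. If significant results conflict, write that the effect is unresolved because its direction depended on the method. Such reversals are only narrowly documented, so check your own case with a Per2 reporter.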